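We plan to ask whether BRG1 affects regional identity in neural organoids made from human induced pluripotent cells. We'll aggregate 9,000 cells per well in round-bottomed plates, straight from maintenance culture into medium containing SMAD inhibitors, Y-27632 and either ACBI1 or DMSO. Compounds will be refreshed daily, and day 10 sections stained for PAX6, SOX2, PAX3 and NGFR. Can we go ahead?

One thing gives me pause: the remodeler only starts disappearing once the cells are already receiving their new instructions. When a decision comes early, it can be made with the help of protein not yet cleared, or on chromatin that hasn't yet registered the loss.

In monolayer neural induction of embryonic stem cells, that is probably why ACBI1 produces crest and dorsal markers if started a day beforehand, yet fails to if started at induction. Your aggregation step delivers the same kind of cue, so you might see normal patterning and dismiss BRG1 mistakenly. The timing evidence comes from one line and protocol, so for organoids this is a suspicion to test.

I'd deplete before aggregating, whatever the degrader's speed. Try 0.5 µM in maintenance medium for 24 hours, with matched DMSO. On aggregation day, establish that BRG1 is gone and OCT4 and NANOG persist, then check that the cells form comparable aggregates.

Treat that arm throughout, and compare it with starts on days 0, 1, 2 and 3. A shift that is weaker or absent in the day 0 arm would show that your original schedule comes too late. In another set, hold the start at day −1 and wash out on days 0 to 3, measuring BRG1 recovery, since aggregates may release compound slowly. Adopt the shortest exposure that reproduces continuous treatment.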